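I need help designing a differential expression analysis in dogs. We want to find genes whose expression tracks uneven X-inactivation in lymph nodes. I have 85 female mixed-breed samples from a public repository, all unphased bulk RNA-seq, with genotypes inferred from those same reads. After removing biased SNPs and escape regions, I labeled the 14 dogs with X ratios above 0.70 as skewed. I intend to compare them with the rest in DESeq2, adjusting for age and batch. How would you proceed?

I would verify the group labels before fitting anything. Some repository samples show allelic imbalance outside the X too, even with biased SNPs removed. These would tend to land in your skewed group, and your gene list could then reflect whatever made them unusual. Mixed material is one plausible cause, though that is unproven.

First, look up the two autosomes whose lengths are closest to the canine X. Rerun variant calling and filtering on them for all 85 dogs, keeping your X settings.

Second, fold the reference fractions with x = max(r, 1 − r). For each chromosome with ten or more SNPs, find the maximum-likelihood μ, between 0.5 and 1, under Normal(x; μ, σ) + Normal(x; 1 − μ, σ). Make sure most autosomal values lie within the expected 0.50–0.60.

Third, drop every dog, from either group, that reaches 0.60 on either autosome. Dogs sometimes fail on just one, and that is enough, because the same influence might act on the X.

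Finally, rebuild the groups, see whether enough skewed animals remain, and run DESeq2 with your covariates.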